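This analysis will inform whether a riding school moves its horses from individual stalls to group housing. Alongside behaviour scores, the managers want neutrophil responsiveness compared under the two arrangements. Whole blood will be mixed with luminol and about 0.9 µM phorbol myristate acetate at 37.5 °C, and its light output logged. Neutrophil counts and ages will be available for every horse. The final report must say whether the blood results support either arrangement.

The customary choice would be 30 minutes of output, which suits mammals peaking at 10–15 minutes. Horse blood under these conditions peaks near 50–60 minutes, so that cutoff could favour whichever housing gives faster responses, regardless of their strength.

We will therefore measure every 5 minutes for at least 90 minutes and model complete, neutrophil-corrected curves. Because the expected timing is provisional, pilot curves must turn downward, or we will extend the window. Any difference will count only as supporting evidence, since its relationship to stress is unconfirmed.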